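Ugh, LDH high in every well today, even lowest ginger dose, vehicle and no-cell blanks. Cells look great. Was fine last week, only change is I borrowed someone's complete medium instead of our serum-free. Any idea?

It's almost certainly the serum in the borrowed medium. Serum contains its own LDH, and 10% FBS can give a substantial background. High no-cell blanks mean the signal isn't coming from your cells or, assuming the blanks are extract-free, the ginger.

To confirm, run a few cell-free wells each of the borrowed medium, your serum-free medium and PBS with the same reagent mix. It takes about half an hour. If only the borrowed medium is high, you have your answer. Phenol red can add some background in colorimetric kits too, but it shows up immediately, whereas LDH signal keeps climbing, so read at the start and end. If even PBS develops colour, make up fresh reagent and protect it from light.

Today's plate may be usable. Subtract the blank made with the borrowed medium, provided the readings are within the linear range and your full-lysis control sits well above it. Small effects could be lost in the noise, though. If it's saturated and you have supernatant left, dilute samples, blanks and lysis controls equally, say fivefold in PBS, and assay again. Keep that supernatant at 4 °C, since freezing can cost LDH activity. If the cells are still going, a quick propidium iodide or trypan blue stain gives you an independent answer.

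For the next run, go back to serum-free and rinse the cells once or twice before dosing to remove carryover. If they need serum, use about 1%, with the same lot in every well, including blanks. I'd repeat this experiment before comparing it with last week's anyway, because serum proteins can bind ginger constituents and make the extract look less toxic.

While you're at it, include the top ginger dose in both cell-free medium and cell lysate. Those wells will show whether the extract adds colour or inhibits the enzyme.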